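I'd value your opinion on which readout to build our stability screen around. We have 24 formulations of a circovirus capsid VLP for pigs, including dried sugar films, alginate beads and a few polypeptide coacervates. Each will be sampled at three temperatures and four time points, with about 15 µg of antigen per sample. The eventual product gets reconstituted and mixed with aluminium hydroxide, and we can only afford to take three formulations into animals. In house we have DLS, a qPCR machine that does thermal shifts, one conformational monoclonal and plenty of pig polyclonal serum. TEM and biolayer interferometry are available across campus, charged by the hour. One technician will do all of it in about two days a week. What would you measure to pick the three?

I'd build the screen around a sandwich ELISA with your conformational monoclonal, ranking formulations by the fraction of loaded antigen that remains reactive. It needs well under a microgram, tolerates excipients after dilution, and makes 288 samples manageable for one technician.

Try the monoclonal as both capture and biotinylated detector, which favours assembled particles because it requires repeated epitopes. If that works poorly, detect with pig serum. First confirm that heated and disassembled VLPs lose signal, using one TEM session to check what they look like. If subunits still react strongly, add a particle separation such as size exclusion for the shortlist.

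The main trap is mistaking poor release for degradation. Dissolve films in buffer, alginate in about 50 mM citrate, and coacervates in 0.5 to 1 M NaCl, or up to 2 M if droplets persist under the microscope. Check each treatment by spiking fresh VLP into the matching blank formulation, aiming for 80 to 120% recovery. Report against both input and time zero to separate processing losses from storage losses.

Unless your conditions are fixed, use 4, 25 and 40 °C at 0, 2, 6 and 12 weeks. Two dilutions in duplicate come to about four plates per time point, each with a standard curve from single-use aliquots kept at minus 80 °C.

Take the best six to TEM and DLS, then mix them with aluminium hydroxide and measure unbound antigen, since alginate, citrate and other polyanions can compete for binding. Include an alum-free tube, because coacervate droplets also pellet. Pick three that retain epitope and particles and adsorb well, preferably spanning two formulation types.

Even undamaged capsids from polylysine/polyglutamate coacervates may raise less IgG with alum than free ones, possibly because carried-over polypeptides mask epitopes or compete for alum. This is uncertain for your VLP, so if a coacervate makes the cut, first compare it unaged with free VLP in a few mice, matching dose, alum and release solution. If you can't afford that, give coacervates at most one slot.

DLS is useful for aggregation in dissolved films, but polymers confound it elsewhere. Thermal shift is better for choosing buffers than predicting shelf life, and I'd skip interferometry because it largely repeats the ELISA at an hourly cost.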